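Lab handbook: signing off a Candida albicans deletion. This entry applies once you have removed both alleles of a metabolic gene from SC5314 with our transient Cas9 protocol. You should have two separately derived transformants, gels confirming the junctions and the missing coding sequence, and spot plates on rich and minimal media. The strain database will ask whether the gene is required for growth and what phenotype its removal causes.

1. Sequence the immediate parent, every null and control edits before answering. Matching transformants can share chromosome-scale loss of heterozygosity that PCR cannot see.
2. Graph alternate/total reads genome-wide at the parent's heterozygous positions, because affected regions move from 0.5 to 0 or 1 even at normal depth.
3. Compare with the controls, since losses exclusive to nulls may be what allowed survival.
4. If all nulls have large losses, enter "viable in an altered background; essentiality unresolved; phenotype confounded", because thousands of variants became homozygous along with the deletion.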